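An unwinding assay with and without ATP is meant to show whether a helicase needs fuel to separate DNA strands. A shortened helicase can work with none added, probably because nucleotide stays bound through purification. Whenever a preparation brings its own supply, adding more understates the need for it.

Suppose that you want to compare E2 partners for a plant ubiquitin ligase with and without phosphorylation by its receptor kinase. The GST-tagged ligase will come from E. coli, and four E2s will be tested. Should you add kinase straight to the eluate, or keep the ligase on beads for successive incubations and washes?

Like the helicase, the ligase may arrive supplied, probably phosphorylated by bacterial Ser/Thr kinases. An E2 that needs phosphorylated ligase could then seem indifferent. How often this happens is unknown. Dialysis can remove bound nucleotide but not covalent phosphate, so choose the beads, which make enzymatic stripping convenient.

1. Reserve untreated ligase, and carry a mock sample throughout.
2. Incubate with lambda phosphatase and 1 mM MnCl₂ for two hours at 30°C, then wash thoroughly.
3. Give portions active or dead kinase, with 0.2 mM ATP, for one hour at 30°C.
4. Blot for phosphate and tag, then test each E2 with equal amounts of untreated, mock, stripped and rephosphorylated ligase.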